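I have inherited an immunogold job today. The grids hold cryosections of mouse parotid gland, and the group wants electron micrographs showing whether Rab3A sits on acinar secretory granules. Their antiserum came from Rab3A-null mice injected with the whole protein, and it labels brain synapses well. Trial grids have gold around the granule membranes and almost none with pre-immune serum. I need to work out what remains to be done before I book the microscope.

My biggest unknown is whether these acinar cells contain appreciable Rab3A. Brain cannot tell me that. Rab3B, Rab3C and Rab3D are close relatives, and Rab3D is well known on exocrine granules. The immunized mice still had those proteins, but tolerance does not guarantee that they made no antibodies to them. Such antibodies would be missing from the pre-immune bleed, and finer resolution cannot tell me which protein lies under a gold particle.

In a simple linear model, Rab3A's share of the gold is T/(T + rP), where T is its abundance, P is the paralog's abundance and r is the relative reactivity toward that paralog. With T near zero, even a small r lets the paralog account for nearly everything.

I will therefore start by blotting isolated acini from mice of the same strain and age beside brain, probing for all four proteins. I will load 25 µg of lysate and roughly 2–8 ng of purified standards on each blot, adjusting until they bracket my bands.

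Next I will assign the serum's bands in tissue expressing both Rab3A and the suspected relative. A Rab3A band must disappear in its knockout. One that stays, weakens in the paralog heterozygote and disappears in the paralog knockout belongs to the paralog.

Blots cannot predict cross-reaction in fixed sections or prove complete absence, so I also need wild-type, Rab3A-null and paralog-null glands processed together. I will compare gold per length of granule membrane. Whatever survives without Rab3A is something else, and loss with the paralog would identify it.

If the serum cross-reacts, I will adsorb it against purified paralog and repeat these checks. If Rab3A is undetectable, I will propose cells that express it. For now I can write only that the antiserum labels granules, adding that a recognized relative may well be responsible if it proves abundant and Rab3A scarce.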